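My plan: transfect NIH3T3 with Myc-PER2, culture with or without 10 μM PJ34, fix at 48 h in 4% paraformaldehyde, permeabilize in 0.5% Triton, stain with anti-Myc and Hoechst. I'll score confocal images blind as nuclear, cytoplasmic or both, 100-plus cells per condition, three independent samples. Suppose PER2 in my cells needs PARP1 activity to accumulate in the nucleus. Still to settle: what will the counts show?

Your comparison depends on PJ34 actually inhibiting PARP1 in the treated cells. It enters cells readily and inhibits the purified enzyme at roughly tens of nanomolar, so 10 μM gives a margin of several hundredfold. Competition from cellular NAD+ narrows that, but the drug would have to lose most of its remaining potency to hide the effect. That is unlikely, and a peroxide-induced poly(ADP-ribose) stain would confirm inhibition if needed.

The other difference between your groups is that prolonged PJ34 can slow division and alter cell shape or transgene expression. This wouldn't necessarily cancel, because overexpressed PER2 can outstrip partners such as CRY that influence its localization. However, it would take a large, systematic change to mask a true requirement for PARP1, and comparing interphase cells of similar Myc brightness would check it. Fixation and permeabilization are shared and should not favour either group.

Given your premise, expect PJ34 to reduce the proportion of cells scored as nuclear and increase the cytoplasmic proportion, probably with some moving into the "both" category. Controls will probably show a mixture of patterns, with more nuclear staining, so look for a consistent shift across your three samples rather than complete nuclear exclusion.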